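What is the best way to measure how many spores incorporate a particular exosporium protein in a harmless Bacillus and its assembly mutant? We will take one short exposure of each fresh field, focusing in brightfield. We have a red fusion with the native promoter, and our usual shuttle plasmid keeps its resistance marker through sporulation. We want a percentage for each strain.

**Best answer:** Photobleaching is the first concern most people would have, but one short exposure per fresh field leaves little opportunity for it.

The subtler issue is letting a stable marker guarantee something that happens much later. A sign read partway through a process misses every subsequent failure. In plant meiosis, chromosomes can appear repaired at the first division and fragment at the second, probably because cohesion had been holding broken pieces in place.

With your shuttle plasmid, resistance would be that first-division view. It shows that a viable spore carried the marker, while fluorescence also takes expression, maturation, assembly and lasting attachment. You would expect more labeling than you get, underestimate incorporation in both strains, and perhaps blame the mutation for darkness caused by the construct.

Plasmid-borne exosporium fusions can leave many spores dark even when retention exceeds 99%. Unequal partitioning is one possible explanation, but none is established. Integrate a single copy at the same neutral locus in both strains, preserving the promoter and ribosome binding site. The parent should be dimmer than with a plasmid, but over 90% labeled. That figure comes from one species, so measure yours. Select a few hundred spores per strain in brightfield, score them against untagged controls, and compare independent preparations.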